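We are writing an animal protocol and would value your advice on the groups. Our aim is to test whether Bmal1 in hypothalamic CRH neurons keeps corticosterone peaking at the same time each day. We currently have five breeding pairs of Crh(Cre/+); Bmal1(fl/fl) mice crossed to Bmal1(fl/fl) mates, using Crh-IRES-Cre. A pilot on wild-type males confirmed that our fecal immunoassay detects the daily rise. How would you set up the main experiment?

The usual design compares heterozygous Cre mice with Cre-negative littermates, but one copy of this driver can leave BMAL1 in paraventricular CRH neurons. Both groups would then have normal rhythms, and you would have tested nothing.

Re-pair your animals so that both parents are Crh(Cre/+); Bmal1(fl/fl). Genotype for the wild-type and knock-in Crh alleles, and take the Crh(Cre/Cre) quarter as knockouts. Keep their littermates as controls, and add Crh(Cre/Cre); Bmal1(+/+) mice to reveal effects of the insertion itself. Drop the homozygous design if those mice are abnormal.

Support for this is limited to males and findings vary among labs, so first co-stain CRH and BMAL1 in your one-copy and two-copy animals. Look for loss in CRH neurons, with neighbors and the suprachiasmatic nucleus spared.

Then collect feces in four-hour bins over three days in constant darkness, because light cycles can mask the defect. Apply a Rayleigh test to individual peak times, since averaging makes scattered peaks look flat. Expect knockout peaks to scatter and amplitude to fall by about half.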